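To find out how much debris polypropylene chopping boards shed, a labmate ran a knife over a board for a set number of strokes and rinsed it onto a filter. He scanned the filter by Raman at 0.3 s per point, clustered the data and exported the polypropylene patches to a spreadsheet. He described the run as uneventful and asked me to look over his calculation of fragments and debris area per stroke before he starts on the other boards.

The weak step is treating each patch as a whole fragment. Shavings give poorer signal towards their edges, and with so brief an exposure the clustering is likely to omit those pixels. Some shavings will disappear altogether, while others will break into several patches. His count could be about twofold low and his area about threefold low, although these are only rough guides.

I would have him photograph the flattened filter in darkfield and extract the shapes with a local threshold. He should tune it on several fields marked by hand, minimising the mean relative error in count, area and summed Feret diameters, which are caliper widths. Each shape then needs a single spectrum of about 20 s near its centre. For curled shavings, he must move that point onto solid material. The confirmed polypropylene shapes supply the count and area to divide by stroke number.

Since other laboratories report mixed outcomes, he should also lay his map over the photograph, rejoin split patches and see how much confirmed debris went unassigned.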